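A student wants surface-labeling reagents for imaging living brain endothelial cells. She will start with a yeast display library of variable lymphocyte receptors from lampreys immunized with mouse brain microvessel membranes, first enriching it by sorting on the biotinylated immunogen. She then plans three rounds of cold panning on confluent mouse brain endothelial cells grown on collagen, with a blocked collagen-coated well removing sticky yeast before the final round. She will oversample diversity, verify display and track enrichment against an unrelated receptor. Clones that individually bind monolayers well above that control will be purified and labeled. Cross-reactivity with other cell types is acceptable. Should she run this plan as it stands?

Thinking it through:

Is she likely to lose diversity or select plain stickiness? Oversampling, display checks and the unrelated receptor make those risks small. Cold panning limits internalization, and cross-reactivity is acceptable.

What is actually in the immunogen? Brain microvessels are wrapped in basement membrane. That insoluble material is likely to follow their membranes through preparation. So I expect receptors against laminin, proteoglycans and other matrix components. Sorting on the same immunogen keeps them. Her cultured cells will also deposit their own matrix as they reach confluence.

Can yeast reach that matrix? They are about five microns wide, so an intact junction excludes them. But chilling and repeated washing can open gaps. Suppose just one percent of a ten square centimeter well is exposed. That is ten million square microns, enough for a few hundred thousand yeast. This could rival the whole yield of a round. Each yeast carries tens of thousands of receptors, so dense, anchored matrix should hold it well. A sparse membrane protein offers less grip. Even a fivefold advantage per round becomes 125-fold after three.

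Would her controls notice? Probably not. The blocked collagen well lacks the matrix that the cells secrete. A matrix binder would pass it, then beat the unrelated receptor on monolayers. Once purified, it would light up material beneath and between cells.

I think matrix binders could make up a large share of her hits, though I cannot say they will be the majority. She should therefore amend the plan. I would replace the collagen well with decellularized matrix from the same cells and deplete on it before every round. Then I would test individual clones on that matrix alongside intact monolayers, purifying only those that sit on cell bodies and leave the matrix bare.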